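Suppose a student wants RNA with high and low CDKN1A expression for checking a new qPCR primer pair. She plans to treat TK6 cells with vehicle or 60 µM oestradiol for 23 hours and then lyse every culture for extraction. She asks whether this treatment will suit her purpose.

Question 1. When is 23 hours of oestradiol too short for TK6 cells?

It is too short for detecting micronuclei, which appear at 40 µM and above with 48 hours of exposure followed by 23 hours in cytochalasin B.

Question 2. Does that affect her measurement?

No. She is measuring only CDKN1A mRNA, which this dose raises more than tenfold by 23 hours.

Question 3. What should she do?

She should extract at 23 hours as planned and compare treated with vehicle samples, normalising to stable reference genes.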